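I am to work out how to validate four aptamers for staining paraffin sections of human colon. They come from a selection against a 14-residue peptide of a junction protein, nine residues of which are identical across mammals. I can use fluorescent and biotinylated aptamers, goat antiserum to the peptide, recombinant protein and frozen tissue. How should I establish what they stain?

I could mask the target with antiserum, but then a reagent shaped by immunity would be judging reagents chosen purely for binding. Immunity can pass over parts of an antigen, and a mask with holes excludes only some probes. The goat may have responded poorly to those nine conserved residues. An aptamer that binds there could stain straight through the block, and I would reject it wrongly.

Even a peptide this short can accommodate antibody and aptamer together, so I won't equate unblocked with off-target. I'll test for joint binding directly. I'll capture the antibodies on beads, using protein G because goat IgG binds protein A poorly, and give half the beads 3 µM peptide. After washing, both halves get 1 µM aptamer, more washes, and real-time PCR on the eluate. More copies with peptide would point to an uncovered epitope.

For the tissue itself, I'll stain with 250 nM aptamer premixed with a 50-fold excess of recombinant protein, treating an unrelated aptamer likewise. I'll keep candidates that are selectively competed and also pull the endogenous protein out of homogenate.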